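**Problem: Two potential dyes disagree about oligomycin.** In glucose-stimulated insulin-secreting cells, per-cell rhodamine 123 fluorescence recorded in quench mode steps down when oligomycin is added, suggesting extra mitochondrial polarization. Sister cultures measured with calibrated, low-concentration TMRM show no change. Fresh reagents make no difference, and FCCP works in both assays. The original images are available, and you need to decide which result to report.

**Likely cause:** Oligomycin can dim mitochondrial rhodamine fluorescence independently of potential. Quench-mode analysis assumes this dominant signal is constant, so slight dimming resembles substantial hyperpolarization.

**Fix:** Read the nucleus, where dye tracks the cytosol. Find nuclear areas that remain free of mitochondria on a maximum time projection of spatially high-pass filtered frames. Plot their unfiltered, background-subtracted intensity relative to baseline, confirming a rise with FCCP. Plot filtered mitochondrial intensity alongside. If mitochondria dim while nuclei hold steady, do not report hyperpolarization. If nuclei are unresolved, leave the rhodamine step uninterpreted.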